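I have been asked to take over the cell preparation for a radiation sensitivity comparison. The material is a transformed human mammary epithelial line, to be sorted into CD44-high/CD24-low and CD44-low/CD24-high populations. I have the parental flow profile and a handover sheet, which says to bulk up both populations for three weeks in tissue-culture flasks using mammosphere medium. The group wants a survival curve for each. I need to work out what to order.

What catches my eye is mammosphere medium paired with plastic that cells attach to. Its reputation comes from suspension culture, where enrichment mostly reflects non-stem cells dying. Once attached, my stem-like cells could be making epithelial CD24-high progeny by week two, and the other population would probably be dead. I would be irradiating a mixture with nothing to compare it against.

I will keep the flasks and order DMEM:F12 (1:1), adding 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Both populations can stay true in that for around a month, which covers our schedule.

I need purity above 99.5%, separate growth counts to set the splits, and CD44/CD24 plots alongside parental cells weekly and at irradiation. Spare aliquots will go through two rounds of sphere formation. If epithelial islands appear among the stem-like cells, I will check the medium before re-sorting.

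Not every lab sees this behaviour, so first I will try both media for 14 days, following survival, markers and cell shape.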